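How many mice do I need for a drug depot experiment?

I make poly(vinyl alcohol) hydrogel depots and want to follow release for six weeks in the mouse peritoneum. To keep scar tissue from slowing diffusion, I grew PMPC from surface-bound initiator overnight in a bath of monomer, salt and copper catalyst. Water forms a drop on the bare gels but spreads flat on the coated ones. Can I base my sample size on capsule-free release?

Not yet. Without free initiator, PMPC can grow micrometres thick, roughen the gel and provoke far more fibrosis than no coating, despite perfect wetting. Compare coated and bare depots by optical profilometry. If roughness has risen severalfold, remake them with 500 mM monomer and 50 mM sacrificial initiator. That limits chains to about ten units, which keeps the surface smooth and can prevent encapsulation while barely moving the contact angle. The evidence is narrow, so check capsules against bare controls in a pilot, then calculate your sample size from its release variability.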